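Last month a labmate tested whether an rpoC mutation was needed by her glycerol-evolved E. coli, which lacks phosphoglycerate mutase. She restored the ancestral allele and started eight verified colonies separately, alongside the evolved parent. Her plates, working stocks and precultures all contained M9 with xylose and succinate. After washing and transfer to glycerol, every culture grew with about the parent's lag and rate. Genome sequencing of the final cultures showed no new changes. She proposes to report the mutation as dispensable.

Her reading is sound. Growth after restoring an allele can deceive when the cells were raised on the test substrate plus a rescuing supplement. That mixture can enrich new mutants that recreate the phenotype, and they typically show up as erratic lags and rates. Her cells were raised on xylose and succinate, so there was no glycerol in the precultures to select them. The uniform curves and unchanged genomes agree with that, and she has no reason to change media or repeat the experiment.

She can finish the analysis in the usual way.

1. She should describe the strain history, including the verification of the edit and the media used for plates, stocks and precultures. The description should say that the parent received the same treatment.
2. She should record the transfer as she performed it. A standard version uses three washes in carbon-free M9 at 6,000 × g for three minutes each, followed by inoculation at OD600 0.01 into M9 with 20 mM glycerol. Supplemented wells establish viability when cultures stay flat, but here growth itself settles that.
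3. She should plot each culture separately over the whole run. Each colony counts as one biological replicate, while wells from the same preculture are technical repeats.
4. She should estimate each growth rate from the slope of the natural logarithm of blank-corrected OD600 against time during exponential growth. She can then report rates and lags, with their spread, beside those of the parent.
5. She should include the sequencing she already has, which shows that the growing cells kept the ancestral allele and gained no detectable replacement mutation.
6. She should state that the rpoC mutation is dispensable for growth on glycerol in this evolved background under these conditions.

That conclusion leaves open whether the mutation gives a small advantage or helped earlier in the evolution. Neither possibility affects the question she asked, and I would approve the report.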